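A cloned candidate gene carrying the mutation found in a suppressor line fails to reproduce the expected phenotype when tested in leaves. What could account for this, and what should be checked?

If the mutant gene still behaves like wild type, my first suspicion is that overexpression is hiding a partial loss of function. A weak allele can suppress a phenotype at native levels yet supply ample activity from 35S. Compare mutant and wild type on the same leaves at Agrobacterium OD600 values of 0.4, 0.1, 0.03 and 0.01, keeping total density constant with an empty-vector strain. Score daily on six to eight leaves, ideally with native-promoter constructs too. A delayed or weaker response at low dose supports a weak allele.

The next possibility is that the mutation is a passenger. Mutagenized lines carry hundreds of changes, and nearby ones will cosegregate with the cause. Genotype a backcross F2, where reliably scored recombinants can exclude the candidate, and sequence a pool of 30 to 50 suppressed plants to see what else is linked. Independent alleles in the same gene would argue strongly for your candidate.

The assay may also miss the defect. A cDNA clone bypasses effects on splicing or transcription, so check the transcript in the suppressor line and use a genomic clone. A different host may supply a partner or homolog that compensates, and a recessive allele will not suppress anything while a functional copy is present. These cases need a knockout background or the original species. If the change lies in an immune receptor's TIR domain, and that domain triggers cell death on its own, also compare mutant and wild-type TIR fragments expressed alone, since the full-length receptor can hide a signaling defect.

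Before investing in those tests, look at the controls. If the wild-type clone also fails, fix the assay by checking plant condition, expression, tag position and required partners. If only the mutant behaves oddly, sequence the whole plasmid from the strain you infiltrated and blot both proteins before any tissue collapses.

The deciding experiment is in the original background. For a recessive suppressor, introduce wild-type and mutant genomic copies under the native promoter and compare about ten independent transformants each. Restoration of the parental phenotype by wild type alone establishes the allele. For a dominant suppressor, recreate the mutation in the parental line.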